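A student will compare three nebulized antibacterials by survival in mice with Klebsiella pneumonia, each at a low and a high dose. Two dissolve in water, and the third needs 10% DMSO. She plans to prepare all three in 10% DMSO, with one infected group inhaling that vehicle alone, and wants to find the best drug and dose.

**Does the solvent's effect cancel?**

It may not. Limited mouse evidence with silver compounds suggests that DMSO can erase most high-dose benefit and reverse the dose response. A drug-free sham cannot reveal this.

**What should she change?**

She should keep the soluble drugs in water and give each vehicle its own concurrent infected sham.

**How can she compare across vehicles?**

She should add bridging arms receiving the soluble drugs in DMSO at both doses, prioritizing the high dose. If benefit over the matching sham differs by vehicle, she should rank only within vehicles.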